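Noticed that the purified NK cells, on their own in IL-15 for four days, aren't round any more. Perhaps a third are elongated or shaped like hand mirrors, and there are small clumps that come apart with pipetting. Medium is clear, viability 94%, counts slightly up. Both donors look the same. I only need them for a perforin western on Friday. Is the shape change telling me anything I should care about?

No, that's what healthy NK cells look like in IL-15. The cytokine makes them larger and more motile, and the hand mirror shape is a crawling cell, with its leading edge in front and a tail, the uropod, behind. Loose clumps are also normal because activation makes the cells stickier. With clear medium, 94% viability and two donors agreeing, I'd carry on. A small rise in counts is about right too, since division is only getting going by day four.

For Friday, a few things are useful:

- Keep the IL-15 going, with a half medium change at your usual concentration if Friday is more than two days away.
- Rinse the wells with cold PBS at harvest, since activated cells can cling, and wash the pellet twice to remove serum.
- Lyse on ice in RIPA with protease inhibitors. Around 200,000 to 500,000 cells per lane, or 10 to 20 µg protein, is usually plenty.
- Check whether your antibody needs reducing or non-reducing conditions, and expect perforin at roughly 60 to 70 kDa.

IL-15 itself raises perforin, so your blot will show activated levels. If you need a resting comparison, include uncultured NK cells from the same donors and load equal cell numbers, because activated cells contain more protein. Otherwise, just harvest as planned.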